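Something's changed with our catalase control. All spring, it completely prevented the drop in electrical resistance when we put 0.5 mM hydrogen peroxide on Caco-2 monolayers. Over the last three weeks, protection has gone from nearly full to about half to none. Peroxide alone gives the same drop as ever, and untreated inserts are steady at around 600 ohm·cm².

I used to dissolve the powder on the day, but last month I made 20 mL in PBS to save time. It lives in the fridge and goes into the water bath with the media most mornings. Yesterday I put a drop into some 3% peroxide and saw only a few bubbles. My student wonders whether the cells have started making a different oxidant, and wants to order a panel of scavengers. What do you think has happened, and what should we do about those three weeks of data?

Your catalase has almost certainly lost its activity through weeks in solution and repeated warming. An active stock should froth immediately in 3% peroxide. The steady baseline and unchanged peroxide response suggest the cells are fine, so I'd hold off on the scavengers.

Dissolve fresh powder and compare its bubbling with the old stock at the same concentration. Then run untreated, peroxide alone, and peroxide with each catalase at your spring dose. If fresh enzyme protects, that answers your student's question. If it barely bubbles, replace the powder. Only consider other oxidants if demonstrably active catalase fails.

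Go back to making it on the day, and keep it on ice and out of the water bath. A bubble test before each run takes seconds.

Keep the three weeks of data. The untreated and peroxide results remain usable, as do other treatments that didn't involve that stock. Exclude the catalase arms for the whole period, including those that looked good, since the active dose was unknown, and record why. Repeat any experiment whose conclusion depends on catalase protection, with its own concurrent controls, and check whether anyone else borrowed the tube.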